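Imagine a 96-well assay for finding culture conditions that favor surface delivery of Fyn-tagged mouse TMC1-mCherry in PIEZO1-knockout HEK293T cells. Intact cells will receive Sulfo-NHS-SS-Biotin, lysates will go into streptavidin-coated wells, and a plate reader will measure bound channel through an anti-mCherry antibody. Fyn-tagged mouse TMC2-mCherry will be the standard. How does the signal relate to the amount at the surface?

A molecule counts only if it is labeled and captured. Thus S = b + eN, where b is background, N is surface abundance, and e is signal per surface molecule. Reading N from a TMC2 standard requires equal e.

That assumption fails here. Tagged TMC2 labels well, whereas tagged mouse TMC1 labels weakly despite reaching the surface and producing currents. A plate reader inherits this problem from the labeling step.

We therefore need a measure without e. Image the construct and its retained, Fyn-free control by confocal microscopy with EGFP-CAAX, and calculate the Manders coefficient:

M = marker intensity in mCherry-positive pixels ÷ total marker intensity.

Expect M to average around 0.5 with Fyn and 0.01 or less without. Its denominator is the marker, so M is not the channel's surface fraction, and it cannot establish insertion. Next, blot isolated plasma membranes. The control contributes signal too, so look for a tagged-to-control ratio above one.

Use the plate assay only if it clearly separates this same pair. Otherwise, compare conditions by imaging and confirm the best by fractionation.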